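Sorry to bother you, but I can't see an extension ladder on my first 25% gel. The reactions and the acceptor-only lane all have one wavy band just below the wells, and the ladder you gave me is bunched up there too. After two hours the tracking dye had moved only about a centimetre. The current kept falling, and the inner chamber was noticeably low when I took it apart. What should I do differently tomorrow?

Your inner chamber almost certainly leaked. Once the buffer drops below the short plate, the current collapses and everything stalls, so your reactions may be fine. Rerun the leftovers on a fresh gel tomorrow.

- Reseat the gel with the short plate facing inward, against a clean gasket. Remove any bottom tape from a precast gel.
- Fill only the inner chamber with fresh buffer and watch for ten minutes. If it drains, reclamp or swap the assembly.
- Flush the wells and run at about 150 to 200 V for a mini-gel, checking the level every fifteen minutes. Expect a few hours and a gentle fall in current.

If it still seeps, fill the outer tank to nearly the same level. If it stalls while full, remake the buffer and check the electrodes.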